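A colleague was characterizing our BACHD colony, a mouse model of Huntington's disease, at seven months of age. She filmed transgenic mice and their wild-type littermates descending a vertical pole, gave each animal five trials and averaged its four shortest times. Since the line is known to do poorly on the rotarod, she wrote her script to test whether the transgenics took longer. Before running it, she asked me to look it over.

Her script could miss a large abnormality, because it only looks for slowing. Despite their rotarod deficits, BACHD mice can descend poles and cross beams faster than wild-types from 2 to 12 months. Young N171-82Q mice can also descend faster. Sliding, poor braking or urgency to leave a height might explain this, although none is an established cause.

I recommended three changes. Most importantly, she should base her prediction on this model, age and task, which here means expecting shorter times, and make the test two-sided.

Next, she should return to the videos, score starting latency, turning time and total time separately, and count slides and falls. A quick descent with more errors must not be described as better coordination.

Finally, keeping the four shortest trials may select the very trials in which a mouse slid. She should also analyze controlled descents alone and report how many trials each genotype loses.

The faster pattern comes from one laboratory, and findings elsewhere are mixed, so she should confirm the direction on our pole before planning further cohorts.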